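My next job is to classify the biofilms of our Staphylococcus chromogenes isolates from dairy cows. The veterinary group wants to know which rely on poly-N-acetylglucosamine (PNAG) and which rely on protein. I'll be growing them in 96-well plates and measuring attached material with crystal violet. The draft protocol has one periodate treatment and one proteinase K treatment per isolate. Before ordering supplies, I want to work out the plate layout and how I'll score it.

The weak step would be scoring survival in periodate as PNAG independence. In some clinical S. epidermidis isolates grown in tryptic soy broth, PNAG-dependent biofilms withstand periodate even while the positive control comes off. A biofilm can need protein too, so protease sensitivity wouldn't settle it. Findings vary among labs, with some seeing no resistance, and I don't know whether S. chromogenes behaves this way. I need dispersin B, which cleaves PNAG, and a direct comparison on our isolates.

I'll lay it out like this:

1. Grow and wash replicate biofilms, including PNAG-dependent S. epidermidis ATCC 35984 and a known PNAG-independent biofilm.
2. Give one set 200 µl of dispersin B at 20 µg/ml in Tris or water for 30 minutes at 30°C.
3. Give another 10 mM sodium metaperiodate in 50 mM sodium acetate, pH 4.5, for two hours at 37°C.
4. Give a third proteinase K at 100 µg/ml in 20 mM Tris, 100 mM NaCl, pH 7.5, for two hours at 37°C.
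5. Pair each treatment with wells receiving only its buffer, incubated identically.
6. Rinse and stain with crystal violet. The buffer wells must stain well above background, and removal counts only if it exceeds replicate variation.

Removal by dispersin B means PNAG dependence, regardless of periodate. If proteinase K also removes biofilm, even partly, I'll score the matrix as mixed.

Then I'll judge periodate. Where it and dispersin B both work, it's adequate for that isolate under these conditions. Where only the enzyme works, periodate is missing PNAG dependence. Where only periodate works, I can't infer PNAG, since it attacks other sugars too. Where neither works, PNAG dependence stays unresolved.

I'll order dispersin B now. Until it arrives, any periodate-resistant, protease-sensitive isolate goes down as "protein contributes; PNAG undetermined, possibly mixed".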